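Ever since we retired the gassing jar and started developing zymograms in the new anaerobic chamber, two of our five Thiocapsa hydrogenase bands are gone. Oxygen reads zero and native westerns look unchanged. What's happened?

Most likely you've starved them of hydrogen. Chambers usually hold only 2 to 5%, so if your jar got pure hydrogen, you've lost much of the reducing power that reactivates oxidized hydrogenases and drives viologen reduction. Neither westerns nor the oxygen meter would show that.

Split a gel with duplicate lanes, developing half in the chamber and half in a sealed jar flushed with pure hydrogen outside it. Use the same stain and temperature. If both bands return, put the jar back in service.

If they're still weak, preincubate under hydrogen for an hour with benzyl viologen faintly tinted with dithionite, adding any tetrazolium afterwards. Match your old incubation temperature too, since Thiocapsa's stable Hyn enzyme is much more active warm. Don't raise the chamber's hydrogen to compensate, as that risks an explosion.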